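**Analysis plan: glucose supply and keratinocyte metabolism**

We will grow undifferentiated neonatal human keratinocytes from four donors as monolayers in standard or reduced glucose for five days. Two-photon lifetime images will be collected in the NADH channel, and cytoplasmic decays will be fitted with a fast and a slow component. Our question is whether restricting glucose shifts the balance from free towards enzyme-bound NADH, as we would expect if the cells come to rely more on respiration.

**Rationale.** Excitation wavelength will be settled before the groups are compared. In these cells, mean lifetime is roughly 1 ns at 725 nm and 1.5 ns at 810 nm, so the laser setting alone can mimic the shift we are looking for. Keratin fluorescence is probably being counted as bound NADH, although the source is unconfirmed. Good biexponential fits will therefore not be accepted as validation of the two assignments.

**Preliminary imaging.** For each glucose condition, we will image identical fields at 725, 750, 780 and 810 nm, then at 725 nm again to detect light damage. Power, pulse width and approximate photon counts will be matched. Dermal fibroblasts in the same buffer will undergo the same series. Mean lifetime will be the sum of each component's lifetime multiplied by its fractional amplitude.

**Decision rules.**

- An increase in keratinocytes alone will be recorded as interference from an unidentified emitter.
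- An increase in both cell types, or a plateau around 1.5 ns, will count as inconclusive, and we will proceed as though interference were present.
- A consistently short lifetime will permit conventional analysis at 725–750 nm, without excluding a constant contribution from another emitter.

**Main acquisition.** All dishes will be imaged at 735 nm, with detection near 470 nm. If the preliminary curve is already climbing by 750 nm, all will be imaged at 725 nm instead. Because it remains unproven that short excitation gives truer metabolic values in cells, ratios will be reported as apparent whenever interference is detected or assumed.

**Interpretation.** Groups will be compared within each donor. Five days of treatment could alter keratin abundance, and a shared wavelength does not control for that. We will measure oxygen consumption per cell in sister cultures and conclude that glucose restriction increases respiration only if that assay supports it.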